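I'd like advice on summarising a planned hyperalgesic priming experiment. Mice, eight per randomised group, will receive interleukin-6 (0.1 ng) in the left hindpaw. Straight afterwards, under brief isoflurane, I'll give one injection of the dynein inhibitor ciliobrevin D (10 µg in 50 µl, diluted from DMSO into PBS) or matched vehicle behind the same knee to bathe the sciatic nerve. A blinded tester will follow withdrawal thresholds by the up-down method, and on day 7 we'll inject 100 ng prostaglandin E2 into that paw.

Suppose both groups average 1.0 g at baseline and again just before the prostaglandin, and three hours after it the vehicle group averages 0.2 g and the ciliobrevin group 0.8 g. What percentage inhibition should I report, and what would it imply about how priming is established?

Let's draw the two falls in threshold. Vehicle mice go from 1.0 to 0.2 g, a drop of 0.8 g, while ciliobrevin mice go from 1.0 to 0.8 g, a drop of 0.2 g. Before comparing them, we should ask whether a drug placed beside the sciatic nerve could simply have numbed the paw. A conduction block would have to last seven days after one injection, and it should also raise thresholds before the prostaglandin. Both groups sit at 1.0 g then, so we can set that aside.

Next we ask how much of each drop reflects priming, since prostaglandin E2 also sensitises unprimed paws. At 100 ng, that response is normally brief and largely gone by three hours, so the vehicle group's large drop is good evidence of priming. The remaining 0.2 g in treated mice could be residual priming or a little ordinary prostaglandin response. An unprimed group would distinguish these, but subtracting a shared acute response would only increase our estimate of inhibition.

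We also need to name the scale, because up-down filaments are spaced roughly logarithmically. Taking logs of these means gives roughly 86% inhibition, although a proper log analysis would use each animal's values. That changes the number without changing the interpretation.

So we calculate (0.8 − 0.2)/0.8 and report 75% inhibition of the prostaglandin-evoked fall in threshold, measured in grams at three hours, alongside the actual thresholds and a confidence interval. Because one treatment at induction blunted the response a week later, the result supports a role for dynein-dependent retrograde transport along the sciatic nerve in establishing priming. That attribution rests on one inhibitor's selectivity, and it neither identifies the cargo nor means that the other 25% is independent of transport.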